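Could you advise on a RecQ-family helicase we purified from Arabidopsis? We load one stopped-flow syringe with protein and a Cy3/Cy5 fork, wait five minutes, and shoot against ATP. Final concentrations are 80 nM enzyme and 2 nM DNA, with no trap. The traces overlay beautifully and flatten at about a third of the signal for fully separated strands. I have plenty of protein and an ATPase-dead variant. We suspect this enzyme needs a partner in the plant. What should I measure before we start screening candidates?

Concluding that it needs a partner could mistake a property of your protocol for a property of the protein. A helicase that waits with DNA and receives ATP last can unwind about half as much as one that meets ATP first, while giving perfectly reproducible traces. The first step below matters most.

1. Compare mixing orders side by side. Repeat your arrangement, then incubate enzyme with ATP and magnesium for five minutes and shoot against the fork. Match temperature, waiting time and final concentrations. Try 2 mM ATP and 10 mM magnesium.

2. Vary the wait and the ATP concentration, since excess ATP can inhibit. Estimate ATP spent before the shot as basal kcat × syringe enzyme concentration × time.

3. Fit the unwound fraction to F(t) = A1[1 − exp(−k1·t)] + A2[1 − exp(−k2·t)], using one term if that suffices. Compare the rates and A1 + A2.

4. Assay size-exclusion fractions separately. ATP can break up oligomers, but a gain in purified monomer would suggest that more is involved.

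5. Vary both fork tails. A short 3′ loading tail or a missing 5′ tail can hold the yield down.

6. In a separate experiment, mix preformed complexes with ATP plus excess single-stranded DNA. If this trap removes most unwinding, your signal depends on repeated binding. ATP-first traces include the binding step and cannot replace this test.

7. Confirm that any gain vanishes with your ATPase-dead variant.

The evidence for this effect comes from one yeast helicase, Hrq1, and the mechanism is unsettled, so let your own comparison decide. If the orders agree, examine reannealing, inactivation and ATP depletion, remembering that strands added to block reannealing can also capture enzyme. Then screen partners under the better conditions, reporting each yield with its mixing order, substrate and turnover regime.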